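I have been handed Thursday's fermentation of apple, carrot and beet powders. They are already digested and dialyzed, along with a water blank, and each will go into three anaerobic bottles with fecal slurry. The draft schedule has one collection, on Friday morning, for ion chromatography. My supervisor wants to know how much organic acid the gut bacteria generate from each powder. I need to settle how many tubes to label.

Friday's samples will tell me what is in the bottles, but to say what was generated I must know what was there on Thursday. These powders contain acids of their own, and I cannot assume dialysis cleared them. The blank never held any powder, so it cannot account for them. Suppose a bottle finished at 6 mM beside a blank steady at 1 mM. I would claim a gain of 5 mM, yet if it began at 8 mM, it lost 2 mM.

So I will sample all twelve bottles as soon as each is inoculated, spin the samples straight away and freeze the liquid. There is too little evidence to predict carryover, and carrot cannot tell me about beet.

For each acid, I will subtract a bottle's own first reading from its later ones, then remove the corresponding change in the blanks. My table will include starting levels and replicate spread. I will also collect at 5, 10 and 16 hours, since succinate and formate can peak early. With the endpoint, that makes sixty tubes.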